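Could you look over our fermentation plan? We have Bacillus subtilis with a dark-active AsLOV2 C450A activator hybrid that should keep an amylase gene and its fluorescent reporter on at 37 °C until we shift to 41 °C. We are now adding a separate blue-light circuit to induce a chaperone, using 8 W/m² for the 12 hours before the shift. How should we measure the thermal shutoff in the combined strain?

Those 12 hours of chaperone induction also illuminate your C450A hybrid. They deliver 8 W/m² × 43,200 s, nearly 350 kJ/m², enough to turn off such a protein in aerated E. coli. The mutation covers you for brief sampling light, but your amylase gene may be largely silent before you heat it. A simple before-and-after reading would then suggest a broken thermal switch.

I would proceed this way:

1. Establish the true shutoff with unlit cultures at 37 °C and 41 °C.
2. Illuminate a third culture at a verified broth temperature of 37 °C, sampling through hour 12. Provisionally expect about a tenth of the dark output or less. That figure is inferred from heat responses, and Bacillus needs its own check.
3. Run uninterrupted-activator and activator-free strains alongside, for nonspecific effects and background.
4. Express everything as fluorescence per OD, and divide the unlit 37 °C result by each treatment.

If light alone lowers the hybrid's output, induce the chaperone chemically, or add G528A/N538E and retest both responses.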